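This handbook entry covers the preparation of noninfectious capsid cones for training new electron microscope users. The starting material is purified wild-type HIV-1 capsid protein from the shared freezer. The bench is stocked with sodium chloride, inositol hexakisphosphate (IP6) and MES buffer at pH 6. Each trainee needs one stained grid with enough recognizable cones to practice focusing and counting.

1. Read the protein label, because HIV-2 capsid protein typically resists assembly in NaCl, even at 3 M with IP6, and calls for 1 M glutamate at pH 7.0 to form cones and tubes. This stock is HIV-1, so that concern does not apply.
2. Assemble as usual with NaCl and IP6 at pH 6, since these conditions give HIV-1 cones. Glutamate is unnecessary and can alter their shape.
3. Stain a trial grid with 2% uranyl acetate and view it before the session, because assembly outcomes differ from lab to lab.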